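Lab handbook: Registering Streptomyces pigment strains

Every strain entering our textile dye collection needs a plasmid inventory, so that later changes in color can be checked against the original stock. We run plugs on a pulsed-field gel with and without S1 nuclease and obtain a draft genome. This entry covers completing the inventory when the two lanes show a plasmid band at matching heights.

Most people first compare brightness and, seeing little change, enter "one linear plasmid." However, a low-copy circle can sit in the untreated well and join a similarly sized band after S1 while barely brightening it.

1. Enter "at least one" provisionally, because bands give only a minimum.
2. Review every unjoined contig, particularly those with replication genes, since each could be another plasmid. Keep short candidates, as linear plasmids may assemble below their gel size.
3. Amplify outward from the ends of suspected circles and sequence across the join to verify closure.
4. Always blot both lanes with the wells attached, using a unique, cross-checked probe per replicon. This step separates overlapping plasmids, because a retained circle's signal moves from well to band with S1.
5. Cut each plasmid at a single site far from its supposed ends, because some circles also migrate without S1. One full-size fragment indicates a circle, and two shorter ones indicate linearity. Probe both sides of the site to see both pieces.
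6. Finalize the count only when every assembled replicon is reconciled with the gel, so that later losses can be recognized.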